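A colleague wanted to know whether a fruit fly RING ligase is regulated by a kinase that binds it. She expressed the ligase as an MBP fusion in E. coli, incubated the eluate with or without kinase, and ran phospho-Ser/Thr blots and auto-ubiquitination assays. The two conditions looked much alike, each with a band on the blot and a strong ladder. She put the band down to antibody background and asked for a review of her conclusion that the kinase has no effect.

The conclusion is premature, because nothing shows that her no-kinase sample lacks phosphate. E. coli has Ser/Thr kinases that can apparently modify a recombinant protein enough to activate it. If they filled the relevant sites, her kinase had little left to do. The evidence for this is qualitative and rests on one protein, so she should test her own preparation, starting from these conditions.

First, she should dialyze against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if solubility demands it, and set some aside untreated.

Next comes the step that matters most, which is stripping the existing phosphate. She should use lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, at a dose beyond which the signal falls no further. A mock without phosphatase should follow every step. She should then repurify, or add orthovanadate to all samples after confirming that the downstream enzymes tolerate it. Heat and EDTA would endanger the zinc-binding RING domain.

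She can then give the stripped ligase her kinase, or a kinase-dead version, for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂ or the preferred metal, 1 mM DTT and 0.2 mM ATP.

Finally, she should blot the untreated, mock, stripped and rephosphorylated samples, divide each phospho-signal by its MBP signal, and assay equal amounts. She must also check that ubiquitinated kinase is not inflating the ladder.

If band and ladder fade together and return with active kinase, phosphorylation probably promotes activity, and the recovery argues against handling damage. A ladder that survives verified stripping means phosphate is dispensable in this assay. A band that resists phosphatase could be the background she suspected, or inaccessible sites. Claiming a strict requirement would take site mapping by mass spectrometry and mutagenesis, and regulation in flies needs separate experiments.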